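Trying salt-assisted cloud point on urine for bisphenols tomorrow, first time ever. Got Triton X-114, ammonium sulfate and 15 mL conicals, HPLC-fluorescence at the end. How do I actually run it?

Run a Triton blank on your HPLC before using any samples. Triton X-114 fluoresces at nearly the same wavelengths as bisphenols (about 275 nm excitation and 305 nm emission), so you need to separate them well. On C18, try 30 to 60% acetonitrile over 15 minutes, then wash at 95 to 100% until the baseline recovers. The bisphenols should elute ahead of most of the surfactant. Make 10% w/v Triton in cold water tonight, as it dissolves slowly.

Urinary bisphenols are mostly conjugated, so for totals, first incubate with glucuronidase/sulfatase at pH 5 and 37 °C, typically overnight. For tomorrow's practice, spiked urine is enough.

Spin the urine and put 5 mL in a conical at pH 5 to 6. Dissolve 0.4 g of ammonium sulfate in it, add 0.5 mL of Triton stock and make up to 10 mL with water. Mix, heat at 45 °C for 15 minutes, and spin the cloudy mixture while warm for 10 minutes at about 3,000 g. Expect an oily bottom layer of a few hundred microliters or less. Chill for five minutes on ice, pipette off the water, and make the residue up to 0.5 mL with methanol. Spin again and inject 10 µL.

Find the layer before removing anything. Near 10% ammonium sulfate the densities match and separation is poor, and with more salt the surfactant floats. If you get too little to handle, double the Triton and the final extract volume.

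Include a water blank, unspiked urine, and triplicates spiked at about 100 ng/mL. For recovery, compare these with extracts given the same amount afterward, subtracting the native signal. Use polypropylene or glass, and keep polycarbonate and till receipts away.

Real samples often contain only a few ng/mL, so if the Triton background hides that level, switch to C18 or polymeric SPE. Bisphenol S fluoresces poorly and will need UV or MS.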